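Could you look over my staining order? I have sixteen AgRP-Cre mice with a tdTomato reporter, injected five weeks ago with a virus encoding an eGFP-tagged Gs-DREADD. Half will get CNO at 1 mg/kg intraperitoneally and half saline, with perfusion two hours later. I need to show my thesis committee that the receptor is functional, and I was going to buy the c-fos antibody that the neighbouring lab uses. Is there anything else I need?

Order an antibody against phosphorylated CREB and make that your main readout. Unlike Gq, Gs can signal in AgRP neurons and increase feeding without detectably raising c-fos, so your plan could make a functional receptor look dead. Dose fed mice soon after lights-on, because fasting also raises pCREB. Compare the percentage of tdTomato cells positive for pCREB between groups, using one value per mouse, and add reporter-only mice given CNO. This pattern rests on limited evidence, so stain spare sections for c-fos too, but reject no animal for lacking it.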